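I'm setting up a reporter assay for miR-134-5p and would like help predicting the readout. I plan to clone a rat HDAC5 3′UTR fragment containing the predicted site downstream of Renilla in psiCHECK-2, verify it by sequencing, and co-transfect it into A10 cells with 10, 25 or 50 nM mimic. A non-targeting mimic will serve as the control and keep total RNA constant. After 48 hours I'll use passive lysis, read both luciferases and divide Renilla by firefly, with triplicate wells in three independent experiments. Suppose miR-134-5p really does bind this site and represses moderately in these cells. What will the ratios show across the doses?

The Renilla-to-firefly ratio should fall below the non-targeting control, with repression deepening as the dose rises and then levelling off. As a rough guide, expect 75–85% of control at 10 nM and 55–75% at 25 and 50 nM. The upper doses may be indistinguishable as the cells' Argonaute loading approaches saturation.

Binding to the inserted site destabilises the Renilla transcript and reduces its translation, while firefly is made from a separate transcript lacking the insert.

Could the mimic lower the ratio regardless of that insert? General effects on transfection, viability or translation affect both luciferases and largely divide out, and constant total RNA makes the transfection burden equal across wells. A sequence-specific effect would need a functional chance site in the Renilla transcript, or a selective effect on its promoter. Nothing here suggests either, and a small contribution would not change the predicted direction.

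Set the control to 100% within each experiment, average the triplicates, and treat the three experiments as your replicates. A moderate, reproducible decrease should emerge.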